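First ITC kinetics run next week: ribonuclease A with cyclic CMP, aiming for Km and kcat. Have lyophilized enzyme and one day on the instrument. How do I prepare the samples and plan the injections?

Plan on multiple injections for initial rates, plus a separate run for the reaction enthalpy. The main trap is strong inhibition by the product, 3′-CMP, so keep conversion low.

The day before, dialyze the enzyme into 50 mM acetate with 100 mM KCl at pH 5.5, avoiding phosphate, which inhibits. Measure its concentration at 278 nm using 9,800 per M per cm. Dissolve fresh 2′,3′-cyclic CMP in the dialysate on the day, rematch the pH and degas.

These starting amounts assume a 200 µL cell at 25 °C. For enthalpy, inject 2 µL of 5 mM substrate into 10 µM enzyme three times, letting the signal return fully to baseline each time. Shrinking, broadening peaks suggest product inhibition.

Clean thoroughly, since RNase carryover will distort the next run. For rates, put about 50 nM enzyme in the cell and 30 mM substrate in the syringe, then make 15 injections of 2 µL, 60 to 90 seconds apart. Adjust the enzyme to get clear, flat steps. Divide each baseline shift by the enthalpy and cell volume to get the rate.

Run a substrate-into-buffer blank, two repeats and one run at half the enzyme. If the steps sag, shorten the run and include competitive product inhibition in the fit. Save an hour for a run with 50 µM added 3′-CMP to constrain its Ki.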